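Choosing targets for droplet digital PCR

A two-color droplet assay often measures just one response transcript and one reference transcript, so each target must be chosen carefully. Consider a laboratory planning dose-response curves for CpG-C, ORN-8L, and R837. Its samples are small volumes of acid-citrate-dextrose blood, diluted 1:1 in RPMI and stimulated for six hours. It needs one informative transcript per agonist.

The usual first choice is an interferon-stimulated gene for all three, following receptor biology. That risks two flat curves, because responses also depend on ligand chemistry and sample matrix. In this preparation, the oligonucleotides CpG-C and ORN-8L chiefly induce IL-1/NF-κB genes, largely without the interferon seen in isolated mononuclear cells. Assign them IL1B, using endotoxin-free stocks. Reserve ISG15 for the small molecule R837, or for R848 if it is added. Since laboratories have obtained conflicting results, measure both transcripts in a preliminary titration of matched blood and mononuclear cells before fixing the targets.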